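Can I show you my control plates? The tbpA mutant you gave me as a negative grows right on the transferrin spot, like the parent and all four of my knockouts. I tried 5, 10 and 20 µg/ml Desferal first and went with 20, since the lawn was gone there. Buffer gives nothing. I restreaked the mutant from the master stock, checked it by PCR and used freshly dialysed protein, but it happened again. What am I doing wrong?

Probably nothing in your handling. Most likely 20 µg/ml Desferal (about 30 µM) is too little, because stopping the lawn can take less chelator than stopping TbpA-independent growth on the spot. Even purified transferrin probably releases some iron that other transporters capture, so dialysis needn't help. Your restreak and PCR make a strain mix-up unlikely, and the knockouts can't be scored until this control is negative.

1. Titrate the Desferal again, this time with transferrin spots. Try 20, 30, 40 and 50 µg/ml with just the parent and tbpA mutant, adding fresh Desferal to agar cooled to about 50 °C. Find the range in which the parent grows strongly and the mutant doesn't grow at all. Expect roughly 30 to 50 for Moraxella catarrhalis on brain heart infusion agar, but this may shift with strain, medium and protein dose, so go on to 60 and 100 if needed.
2. If the mutant persists, suspect the protein's iron loading. Ordinary dialysis can leave precipitated or loosely attached iron behind, especially in fully saturated preparations. Load apo-transferrin to about 30% with ferric citrate in bicarbonate-containing buffer at pH 7.5 to 8, then dialyse and filter it. For a quick test, mix your current stock with two parts apo-transferrin in that buffer and leave it for an hour to take up stray iron.
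3. Reduce the load on the plate. Try about 10 µl of transferrin at 10, 5 and 2.5 mg/ml on a light, washed inoculum, and read at 18 to 24 h. Heavy inocula and late readings exaggerate background growth.

In the same run, spot the protein on an uninoculated plate. Any growth there means the solution is contaminated and needs replacing. If your organism uses only human transferrin, include similarly loaded bovine transferrin too, since growth on both points to loose iron.

If no condition separates the two strains, try a different transferrin lot and compare their growth curves in chelated broth, with and without 30% saturated protein. Once the mutant is reliably negative, rerun all four knockouts with both controls on the same batch of plates. Test at both ends of the working range, because high Desferal can make an accessory gene look essential. A knockout that still grows where the tbpA mutant fails, but stops at the top end, probably contributes indirectly.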